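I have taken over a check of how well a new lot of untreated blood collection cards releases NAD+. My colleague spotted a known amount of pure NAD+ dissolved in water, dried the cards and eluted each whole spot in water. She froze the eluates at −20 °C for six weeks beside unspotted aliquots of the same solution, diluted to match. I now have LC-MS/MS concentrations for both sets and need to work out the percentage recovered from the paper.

Normally I would take the readings at face value, which fails for blood spots stored as water eluates. Their NAD+ can double in the freezer and conceal a low level, probably because blood enzymes keep making it unless guanidinium or acetonitrile stops them first. These cards received only pure standard, however, so the tubes hold no blood enzymes or blood metabolites to generate more. The simple ratio is right here. I will calculate 100 × eluate concentration / unspotted control concentration and report that as recovery of the standard from this paper.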